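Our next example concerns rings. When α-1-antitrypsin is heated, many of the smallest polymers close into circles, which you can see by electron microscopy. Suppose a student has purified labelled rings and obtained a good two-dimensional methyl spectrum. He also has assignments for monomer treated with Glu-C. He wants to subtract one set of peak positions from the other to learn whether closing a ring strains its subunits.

What would he see if there were no strain at all? He would still find two clusters of differences, reaching around 0.3 ppm, low in sheet A. His enzyme cuts at P5–P4, and so his monomer is missing the last four residues of the inserted strand. The subtraction makes that gap look like strain.

He needs a monomer cut at the canonical P1–P1′ bond, and chymotrypsin provides it. Antitrypsin traps this protease, so he must expect poor recovery. He mixes enzyme and antitrypsin at about 1:1.5 by moles, waits overnight at 37 °C, adds serine protease inhibitors, and separates free cleaved protein from complex and intact monomer by anion exchange. Then he measures it under exactly the conditions used for the rings.

His earlier work is still useful, because the assignments transfer. For each methyl he takes Δδ = √[ΔδH² + (ΔδC/4)²], and only differences that remain against the new monomer are candidates for strain. He should expect a very close overlay. Remember that this would establish the subunit's shape while leaving the connections to be inferred.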